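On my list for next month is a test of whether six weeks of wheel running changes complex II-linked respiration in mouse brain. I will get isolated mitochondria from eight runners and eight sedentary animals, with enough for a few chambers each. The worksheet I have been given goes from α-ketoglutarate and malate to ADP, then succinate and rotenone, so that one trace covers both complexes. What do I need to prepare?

Most people would follow the worksheet and trust rotenone to cancel whatever went in first. It doesn't. These mitochondria respire on succinate at only about three fifths of the rate, or less, when the run opens with α-ketoglutarate instead of glutamate. Treating both groups identically won't rescue me either, since a real difference near 20% can be lost under that start. I could end up reporting that exercise does nothing, and no fixed multiplier would bring the difference back.

So the stock I need is glutamate. Every comparison chamber will begin with 10 mM glutamate and 2 mM malate. For the rest, a sensible option is EGTA-free medium, with 2 mM ADP and 10 mM pyruvate for the complex I-linked rate, then 10 mM succinate and 1.5 µM rotenone for the plateau. I'll tabulate absolute rates beside the respiratory control ratios, which can look unchanged when both component rates sink.

A spare chamber can cover α-ketoglutarate oxidation if anyone wants it. I'll rewrite the worksheet's first line and compare the runners with the sedentary mice on glutamate-started traces.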